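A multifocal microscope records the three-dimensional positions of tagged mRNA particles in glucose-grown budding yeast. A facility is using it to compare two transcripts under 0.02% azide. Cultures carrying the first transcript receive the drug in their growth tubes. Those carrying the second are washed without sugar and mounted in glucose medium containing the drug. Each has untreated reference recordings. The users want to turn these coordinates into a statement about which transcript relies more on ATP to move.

Begin with what the coordinates measure. For approximately diffusive motion in three dimensions, mean square displacement at lag t is 6Dt plus an offset from measurement error. Its slope K is proportional to D, so the slowing S = 1 − K(treated)/K(untreated) cancels the geometric factor.

Nothing in that ratio identifies a cause. K can depend on ATP, cytosolic pH and crowding, so write K = f(ATP, pH, volume). Acidification can shrink cells and slow particles with little ATP loss.

Those three inputs depend on delivery as well as dose. Washed cells given azide settle near a third of normal ATP and pH 6.4, and mRNP mobility drops by roughly a third. Direct addition acidifies more strongly, and the drop is nearer two thirds. Thus S = S(transcript, dose, delivery). The facility has changed transcript and delivery together, so even identical transcripts could appear to differ twofold. The procedure follows from separating these terms.

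1. Give both transcripts the same delivery. To connect with existing recordings, run both routes side by side for each.
2. For the washed route, wash log-phase cells about five times without sugar, using spins of one to two minutes, then resuspend in 2% glucose medium with 0.02% azide. Measure either route at 30 minutes.
3. Include untreated, starved and washed-then-refed cells at one medium pH.
4. Determine the inputs to f by luciferase assay, calibrated pHluorin and cell sizing.
5. Acquire a volume every 0.5 seconds for a minute, fit the first ten ensemble lags, and compute S.
6. Titrate potassium sorbate to the measured cytosolic pH. In pH 5.0 medium, 2 mM gives about 6.4 and 8 mM about 5.9. Test shrinkage with 0.4–0.8 M NaCl. If a matched control reproduces S, ATP loss is not required.

The pH explanation remains correlative, and the protection from washing is unexplained. Since mRNPs vary in acid sensitivity, test each transcript.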